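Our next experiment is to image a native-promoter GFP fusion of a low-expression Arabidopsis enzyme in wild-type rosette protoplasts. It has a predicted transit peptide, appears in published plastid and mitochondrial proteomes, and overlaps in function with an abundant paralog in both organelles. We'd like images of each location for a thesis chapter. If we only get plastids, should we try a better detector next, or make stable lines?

Best answer: Both options keep the same background, with a faint protein accompanied by a much more plentiful equivalent. In that setting, one of the faint protein's compartments can remain dark despite more sensitive imaging. The evidence is only qualitative, from one pair, and no mechanism has been established.

Your proteomic evidence makes mitochondria a good candidate for such a compartment. A better detector might just give brighter plastids, and stable native-promoter lines may give no fluorescence at all. You could lose months and then wrongly dismiss the proteomics as contamination.

Change the genotype next, because a location that is invisible with the paralog present can show up in its absence. Get a verified single knockout of the paralog, avoiding a stunted double mutant, and transfect your existing construct into it alongside wild type. Try a UBIQUITIN10-driven fusion in wild type as well. Image at roughly 24 hours with matched settings, expose for mitochondria, and set thresholds with dye-only cells of each genotype. Signal in both new conditions, together with the proteomics, would make a good case. Label each thesis image with its genotype and promoter.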